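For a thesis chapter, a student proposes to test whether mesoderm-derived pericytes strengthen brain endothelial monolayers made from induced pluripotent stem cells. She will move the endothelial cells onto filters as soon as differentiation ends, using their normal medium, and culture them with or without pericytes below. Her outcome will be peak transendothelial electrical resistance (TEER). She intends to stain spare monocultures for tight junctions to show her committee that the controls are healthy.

Question 1. If the controls stain well and co-culture doubles TEER, has she shown that pericytes induce a stronger barrier?

Answer. She has shown a gain only under her plating conditions. Her medium lacks the ROCK inhibitor Y-27632, and without it even never-frozen cells reach only about half their peak TEER. Their resistance also drops within days, whereas treated cells stay high for a week. The weaker monolayers are confluent and have normal-looking junctions, so staining cannot vouch for them. Pericytes return their peak to the treated level but produce no detectable rise in treated cells. A doubling is thus what she should expect from a weakened control.

Question 2. How should she set up the experiment?

Answer. She should start with one cell suspension and filters coated with collagen IV and fibronectin. The essential change is to seed half the filters with 10 µM Y-27632, leaving the rest untreated. After 24 hours, she should replace the medium throughout, removing the inhibitor, and transfer half of each set to wells containing one pericyte per five endothelial cells. All four groups remain in endothelial medium and are measured daily for a week. She must keep pericytes off the endothelial side of the filter, where seeding them earlier or at the same time at this ratio lowers TEER by roughly nine tenths.

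Question 3. What should the chapter conclude from the four curves?

Answer. A gain that survives inhibitor treatment would count as additional barrier enhancement. The expected result is a gain in untreated cells alone, for which relief of plating stress is the leading explanation, ahead of the possibility that either treatment takes the barrier as high as it can go. Given that result, she should report a benefit that depends on plating conditions and adopt the inhibitor-treated monoculture as her control for the rest of the thesis.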